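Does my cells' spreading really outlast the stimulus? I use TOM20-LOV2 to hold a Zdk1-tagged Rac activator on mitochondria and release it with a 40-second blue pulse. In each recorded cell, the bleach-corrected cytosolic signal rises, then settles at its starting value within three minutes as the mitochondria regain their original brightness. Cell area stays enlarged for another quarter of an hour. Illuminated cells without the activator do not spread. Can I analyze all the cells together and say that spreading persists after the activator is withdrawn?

Yes, you can. That reading becomes unsafe when withdrawal is inferred just from switching off the lamp. The plain TOM20-LOV2 anchor can aggregate and leave cargo in the cytosol long after LOV2 has reverted, so continued stimulation passes for a lasting response. You have followed the cargo itself, at the exposure you actually use, and it returns to mitochondria in every cell. Fast, complete recapture is quite plausible after a brief pulse.

Keep your anchor and include all the cells. Divide each cell's area by its value before the pulse, align the traces to lights-off, and plot them alongside cytosolic fluorescence. Measure how long area remains elevated after that cell's fluorescence has reached baseline. Then summarize by independent experiment and compare with your illuminated controls over the same interval.

You can report that spreading outlasts the rise in cytosolic activator. Show the cargo traces in the same figure, since they support that statement. Finding which downstream step keeps the cells spread would take a separate experiment.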